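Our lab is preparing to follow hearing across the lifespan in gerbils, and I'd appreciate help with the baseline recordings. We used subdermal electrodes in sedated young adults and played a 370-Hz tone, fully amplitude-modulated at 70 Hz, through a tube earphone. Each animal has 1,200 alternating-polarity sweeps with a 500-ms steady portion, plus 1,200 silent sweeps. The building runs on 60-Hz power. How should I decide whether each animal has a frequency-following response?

Most people would test the 370-Hz bin alone. However, your stimulus also contains sidebands at 300 and 440 Hz, and locking to either is frequency following. Healthy human listeners sometimes have a detectable sideband response without a carrier peak, possibly because neural generators cancel at the carrier. Allow for that before calling a gerbil negative.

1. Fix the targets now. Drop 300 Hz, the fifth mains harmonic, and keep 370 and 440 Hz. The envelope response at 70 Hz belongs in a separate analysis.
2. Average the sweeps of each polarity in the time domain, then subtract one average from the other. Adding them would remove both carrier and sidebands.
3. Transform the 500-ms portion without padding. It holds exactly 185 and 220 cycles of your targets and gives 2-Hz bins.
4. Divide the power at each target by the mean power of the 20 nearest eligible bins. Skip mains and envelope harmonics, including 350, 360 and 420 Hz.
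5. Score the response as present if either ratio exceeds 4.05. With locally flat noise, that is the F(2, 40) cutoff at 0.025, which splits 0.05 between two tests. Use both targets in every animal.
6. Put each animal's 1,200 silent sweeps through the entire procedure, including the subtraction. Roughly one set in twenty should pass by chance.
7. Record with the earphone tube clamped and inspect both frequencies. Stimulus leakage includes sidebands, so a peak that survives clamping points to artifact.
8. State which frequencies passed for each animal. If neither did, examine its noise floor and usable sweep count, and report "not detected" without inferring hearing loss.

An animal passing only at 440 Hz counts as a responder. The human evidence for this pattern is limited and does not tell us how common it is in gerbils, so repeat the recording in such animals to see whether it holds.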